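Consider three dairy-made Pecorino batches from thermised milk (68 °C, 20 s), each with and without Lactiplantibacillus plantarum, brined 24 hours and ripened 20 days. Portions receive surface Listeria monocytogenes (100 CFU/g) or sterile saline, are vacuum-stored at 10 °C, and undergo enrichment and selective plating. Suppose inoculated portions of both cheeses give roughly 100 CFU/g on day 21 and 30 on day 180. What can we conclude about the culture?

The obvious reading is that the culture gave no extra control of Listeria. Both cheeses remained near the inoculum at day 21 and had fallen by about half a log by day 180.

With so small an inoculum, could Listeria from the milk or equipment be propping up the counts and hiding an effect? It would have to contribute tens of CFU per gram, and replace just what the culture had killed, across three batches and both dates. Thermisation at 68 °C for 20 seconds substantially reduces the usually low numbers in milk, and both cheeses share the same dairy. Contamination at that level would also be obvious in the saline portions, since enrichment detects far less. Counts that never exceed what was added give no reason to suspect it.

The first reading therefore holds. In this Pecorino, vacuum-stored at 10 °C, Listeria showed no net growth and survived for six months with a slight decline, and adding L. plantarum made no detectable difference.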